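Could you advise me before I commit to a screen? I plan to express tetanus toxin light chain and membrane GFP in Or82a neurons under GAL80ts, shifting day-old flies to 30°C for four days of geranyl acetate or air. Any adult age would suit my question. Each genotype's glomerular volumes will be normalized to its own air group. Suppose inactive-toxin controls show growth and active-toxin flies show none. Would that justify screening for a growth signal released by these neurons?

That result would not yet justify the screen. Tetanus toxin can damage these axons even when expressed only in adults, and an injured glomerulus might fail to grow whether or not a released signal exists. Your normalization would also hide shrinkage, because the air group becomes 1 however small it is.

I would secure the premise first.

1. Rear active-toxin and inactive-toxin flies side by side at 17°C, and treat them identically throughout.
2. Since age is open to you, hold the adults at 17°C for eight days. Younger flies appear more vulnerable, for unknown reasons.
3. Give the four days of odor or air at 27.5°C, because cooler induction appears to do less harm. Both the age and temperature advice rest on anecdotes with your driver. The schedule allows growth to be measured, but it is not a proven improvement, and some damage may remain.
4. Image odor responses in the corresponding projection neurons to confirm the block. You want the mildest induction that passes this test.
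5. Have someone blind to the groups score axon integrity and raw glomerular volume. Look for beading, breaks and missing fibers, and compare the two air groups directly before calculating any ratio.
6. If both genotypes are damaged, look into heat, overexpression or genetic background. If only the active toxin causes damage, try older flies or a cooler shift, and test the block again.

You might find that the axons are healthy only when transmission comes back. They may need release for their own maintenance, so in that case you would need another silencing method before attributing the lost growth to silencing.

Start the screen once growth is absent in flies whose axons are intact and whose output is demonstrably blocked, while matched controls still show it.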